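A test that is satisfied by a little activity can overlook the loss of a lot. Yeast make far more of the carrier Pex7 than they need to deliver proteins to peroxisomes. A transport mutant can therefore look healthy until the carrier is made scarce, whereupon delivery falters.

Bacterial proteins that share plasmids between daughter cells show a similar pattern, for unknown reasons. Weakened versions work almost normally when encoded beside their DNA binding site, but poorly when supplied from another plasmid. In both cases, the natural arrangement is the forgiving one.

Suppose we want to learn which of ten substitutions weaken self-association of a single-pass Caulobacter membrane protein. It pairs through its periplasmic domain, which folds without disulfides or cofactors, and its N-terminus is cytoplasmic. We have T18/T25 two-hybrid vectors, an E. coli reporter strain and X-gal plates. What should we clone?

Blue colour, like peroxisomal delivery, may need only a fraction of normal activity. An anchor could supply the surplus by crowding the fusions into the membrane, so damaged mutants would pass as intact. That mechanism is unproven, but full-length fusions do hide defects in E. coli MreC, which is reason to check here.

Clone the entire periplasmic region without the tail, the helix or any signal peptide, so that it stays in the cytoplasm. Tag its N-terminus, put each substitution in both fusions, and confirm a strong wild-type signal. Run full-length versions alongside. If only the isolated domain loses colour, and an immunoblot shows it intact, score a defect.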